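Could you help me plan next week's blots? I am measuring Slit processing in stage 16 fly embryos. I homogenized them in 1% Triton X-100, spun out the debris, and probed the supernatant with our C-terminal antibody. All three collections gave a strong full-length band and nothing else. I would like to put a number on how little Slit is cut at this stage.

Hold off on a number, because your spin may have discarded the fragment. Labs disagree for unknown reasons: it can be clear near 80 kDa without collagenase, or scarcely visible until digestion reveals it near 40 kDa. Find out what happens in your preparation.

1. Inspect both positions and probe for the roughly 150 kDa N-terminal fragment, which itself indicates cleavage.
2. Extract the Triton pellet in hot SDS and blot it.
3. Dissociate about 75 embryos in 500 µL of M3 medium with about six loose Dounce strokes, without twisting. Spin at 4,000 × g for five minutes and blot the medium.
4. Wash the cells and resuspend in 20 µL of PBS. Add 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature, alongside an enzyme-free sample.
5. Spin at 4,000 × g for seven minutes, then blot the supernatant and lysed pellet.

A digestion-dependent band is consistent with matrix retention, provided collagenase does not generate it from soluble full-length Slit. Calculate fragment/(fragment + full-length) only if both are recovered and detected comparably.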